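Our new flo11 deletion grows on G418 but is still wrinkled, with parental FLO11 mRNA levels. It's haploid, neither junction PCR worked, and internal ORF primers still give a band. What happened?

The cassette most likely integrated elsewhere, leaving FLO11 intact. That explains the resistance, missing junctions, normal mRNA and wrinkles, and it is common with short homology arms.

Streak to single colonies on fresh YPD with 200 mg/L G418, alongside the parent. Then run a PCR within kanMX on purified DNA to separate the possibilities:

1. If kanMX is present and resistance is stable, it is an ectopic insertion. Discard the clone and screen another 20 to 30 transformants, smooth ones first.
2. If kanMX is present but resistance is lost after nonselective growth, you carried over template plasmid. This only applies if it replicates in yeast, and DpnI digestion of the PCR product fixes it.
3. If kanMX is absent or the parent grows too, suspect weak selection. Titrate G418 against the parent, and replace ammonium sulfate with glutamate in synthetic medium.

If no transformant is correct, rebuild the cassette with about 500 bp of homology on each side, amplified from your own strain, since its flanks may differ from the reference. Keep the arms outside the repetitive coding region, and allow three to four hours of recovery in YPD before selection. Should that fail, use the same donor with a Cas9 cut in a unique part of FLO11.

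Keep two or three independent clones that give both junctions and no ORF band.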